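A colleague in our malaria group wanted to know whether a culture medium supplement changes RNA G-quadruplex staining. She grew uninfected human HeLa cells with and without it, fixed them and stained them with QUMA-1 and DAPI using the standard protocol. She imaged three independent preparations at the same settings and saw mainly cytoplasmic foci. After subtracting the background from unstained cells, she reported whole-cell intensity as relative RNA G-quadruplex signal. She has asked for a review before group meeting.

The analysis is appropriate. People in a malaria group may question it because, in fixed *P. falciparum*, much of the QUMA-1 signal appears nuclear and DNase-sensitive, and only some is RNase-sensitive. Whole-parasite intensity consequently overstates RNA and needs nuclease controls. The same might apply to other small cells with guanine-poor transcripts.

Her samples, however, are uninfected human cells. They contain no parasite DNA, QUMA-1 is RNA-selective in this setting, and the cytoplasmic foci fit its expected behaviour. She has no reason to discount the signal or delay her talk for a digestion series.

She should finish as usual by confirming that the images are unsaturated, averaging the background-subtracted intensities within each preparation, and dividing each supplemented mean by its matched control. The three preparations are the replicates, and the plot should show all of them.

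Her label, relative RNA G-quadruplex signal, can stay. The legend should state that the cells were fixed, since this staining does not measure how much RNA is folded in living cells.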